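Cloning in bacteria is meant to supply faithful copies of a piece of DNA. When that DNA encodes a whole defence system against phages, a routine host can instead deliver inactivated versions, possibly because intact ones make it sick. An innocent edit to the system then gets blamed for the lost protection.

A step included merely to obtain more material can thus decide which material you get. Please consider this when booking requests like the following.

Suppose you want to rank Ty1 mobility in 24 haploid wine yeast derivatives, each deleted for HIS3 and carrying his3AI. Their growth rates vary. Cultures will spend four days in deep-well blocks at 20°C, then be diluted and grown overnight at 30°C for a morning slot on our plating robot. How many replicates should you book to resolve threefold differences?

This schedule includes two stretches of propagation before anything is scored. Cells bearing a costly trait tend to recede during such stretches, and they do so in every replicate. His+ cells are at risk here, as the intact plasmids are in cloning, and a strain that loses them quickly would be misranked as having low mobility. Extra wells would only tighten the error bars around that mistake. Nor can you move to a more tolerant host, since the hosts are what you are comparing.

In laboratory yeast, early stationary cultures can yield apparent rates around sixfold lower than mid-exponential ones, and regrowth lowers the His+ fraction as doublings mount. A fitness cost is the probable reason. Wine strains may differ, so check a few by plating before and after the overnight step.

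Book a pilot first, with strains grouped by growth rate. Seed at 5,000 cells/mL, harvest in mid-exponential phase after matched doublings, about eleven if the growth curves allow, and use the scatter to choose replicate numbers. Reserve staggered robot slots so that every group is plated at harvest, without outgrowth.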